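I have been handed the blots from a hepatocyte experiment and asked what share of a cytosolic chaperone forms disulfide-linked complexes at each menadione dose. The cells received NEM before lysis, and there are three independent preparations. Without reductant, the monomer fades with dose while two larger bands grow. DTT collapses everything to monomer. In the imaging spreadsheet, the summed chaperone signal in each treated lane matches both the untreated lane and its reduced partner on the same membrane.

I should use ordinary densitometry on the existing blots and report the upper bands as a share of each lane.

What would stop me is monomer that had become invisible to the antibody. Reversible oxidation can do that, and recovery with DTT would not expose it, because reduction also breaks up complexes. I would suspect it if the monomer lost much more signal than the upper bands gained. In that event I would need a diagonal gel, reducing the protein only after separating it.

Here the totals hold steady across doses and agree with the reduced samples. What leaves the monomer position turns up higher in the lane, so I have no missing signal to explain. My steps are these.

1. I will open the raw images and confirm that the bands I measure are unsaturated and within the linear range.

2. I will draw consistent boxes around the monomer and both larger bands, then subtract local background from each.

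3. For every non-reducing lane, I will call the monomer signal M and the sum of the upper bands U. The complexed share is U/(U + M). Since this ratio comes from a single lane, it needs no loading correction.

4. I will do the same for untreated cells, so that any baseline complexes appear alongside the response to menadione.

5. I will calculate each preparation separately and plot the individual values and their mean against dose.

6. I will include the lane totals and reduced controls in the figure, because they justify the calculation.

The legend will describe the values as semiquantitative estimates of chaperone in DTT-sensitive complexes. Band size alone does not identify the partners, so I will leave them unnamed. I can finish this with the files I already have.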